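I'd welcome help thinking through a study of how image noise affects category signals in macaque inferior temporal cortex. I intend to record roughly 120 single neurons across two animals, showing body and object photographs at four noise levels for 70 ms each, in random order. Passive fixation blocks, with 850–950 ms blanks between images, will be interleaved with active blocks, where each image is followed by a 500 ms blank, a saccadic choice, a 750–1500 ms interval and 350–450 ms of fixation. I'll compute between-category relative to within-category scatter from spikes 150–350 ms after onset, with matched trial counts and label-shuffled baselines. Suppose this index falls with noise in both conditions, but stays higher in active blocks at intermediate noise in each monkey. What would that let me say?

On its face, that result says that noise degrades the body-versus-object signal in inferior temporal cortex, and that performing the task preserves more of it when the image is ambiguous but still recognisable. A benefit at intermediate noise makes sense, since clear images need little help and very noisy ones offer little signal to enhance.

The difference between blocks that gives me pause is the spacing. Passive images follow each other more closely, so could activity left from one image blur the response to the next and lower the passive index? For that, a substantial response would have to survive into your counting window, which opens 1000–1100 ms after the previous image disappears. Responses to a 70 ms flash largely subside within a few hundred milliseconds, especially when the animal has no reason to remember it. Adaptation can last longer, but it is strongest for repeated or similar images, and should be modest after so brief an exposure and a blank more than ten times as long. Random ordering also means that the previous category does not predict the current one. Any residue would add a little scatter or slightly reduce responses across all noise levels, which is far too weak an influence to be a likely explanation for a clear gap in both monkeys. I would keep your timing.

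With trial counts matched and shuffled baselines accounting for the index's sampling bias, the first reading stands. You could say that, in these two animals, category separability in the recorded population at 150–350 ms declines with image noise, and is greater during active categorisation than during passive viewing at intermediate noise levels.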